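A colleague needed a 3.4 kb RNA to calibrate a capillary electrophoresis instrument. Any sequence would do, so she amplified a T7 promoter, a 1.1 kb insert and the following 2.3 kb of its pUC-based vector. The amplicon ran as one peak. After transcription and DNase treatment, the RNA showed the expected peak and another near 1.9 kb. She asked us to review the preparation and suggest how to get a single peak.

Most people would first purify the amplicon or repeat the PCR. Neither should help, because every copy carries the likely cause. The pUC replication origin can act as an unannotated T7 terminator, stopping roughly half of the polymerases that enter it. She needs to get her extra length from other DNA.

1. Follow the map from the transcription start, in the direction of transcription, to the origin's near edge. That distance is the usable length, even if a motif search finds no terminator. Check whether 1.9 kb falls inside the origin.
2. If a calibrant within that limit would serve, move the reverse primer so the template ends before the origin.
3. To keep 3.4 kb, clone enough DNA between promoter and origin to cover the shortfall, and end the amplicon before the origin. More simply, amplify 3.4 kb of origin-free DNA from another source with a promoter-bearing forward primer.
4. Confirm that the finished template has only one T7 promoter.
5. Run a small, DNase-treated reaction on a denaturing gel, since the new DNA may have its own stops.

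The evidence for this stop comes from few constructs, and its exact position is unsettled. Other origins, polymerases or conditions may behave differently, and each reading direction needs its own test. She can check her case by inserting DNA ahead of the suspected stop, which should lengthen the short RNA by the same amount. Extending the template's far end should leave it unchanged.

If redesign is impossible, she should gel-purify the long RNA and budget for the loss. Dye signal roughly follows mass and so undercounts short molecules. Dividing each peak area by its RNA length gives S for the short product and F for the full one, and the fraction terminating is p = S/(S + F).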